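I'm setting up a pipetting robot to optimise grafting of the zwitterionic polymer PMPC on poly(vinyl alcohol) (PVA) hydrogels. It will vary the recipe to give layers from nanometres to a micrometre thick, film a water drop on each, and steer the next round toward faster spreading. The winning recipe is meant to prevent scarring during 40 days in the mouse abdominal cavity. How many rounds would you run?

Change the objective before running any. Rewarding spreading favours micrometre PMPC, which on PVA in the mouse abdomen wets perfectly yet produces capsules several times thicker than bare gel does. Your robot would discard nanometre PMPC, which hardly improves wetting but prevents encapsulation there at 40 days.

Have it make short chains using 50 mM free initiator with 500 mM monomer, a working ratio that may not be ideal. Verify grafting by surface phosphorus. Implant candidates alongside bare and initiator-only gels for 40 days, and keep those with fewer, thinner capsules than bare gel.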